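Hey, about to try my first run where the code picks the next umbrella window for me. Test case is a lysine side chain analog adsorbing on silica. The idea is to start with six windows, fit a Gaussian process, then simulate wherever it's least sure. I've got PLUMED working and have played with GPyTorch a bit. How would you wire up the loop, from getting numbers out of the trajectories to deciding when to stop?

Use surface distance as the coordinate, spanning contact to bulk. Start with springs around 1,000 kJ/mol/nm², stiffer near contact, and 10 ns per window, discarding the first 2.

From each COLVAR, compute the gradient as KAPPA times (center minus mean), located at the mean, with a block-averaged error. Fit a Matérn 5/2 GP using FixedNoiseGaussianLikelihood with the squared errors and learn_additional_noise=True. Block errors omit any kernel mismatch, which can collapse the length scale and misdirect your next window. Give the extra noise a broad log-normal prior and constrain the length scale to roughly 0.05 to 0.5 nm, since six points can't determine either.

Pick the window that most reduces the variance of the integrated well-to-bulk difference, since raw uncertainty favors the edges. Allow extensions of existing windows, and seed new ones from the nearest.

Stop when that error is below 1 kJ/mol and the estimate holds for three rounds, capping at 25 windows. Finally, repeat the contact windows from different orientations to catch trapping.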